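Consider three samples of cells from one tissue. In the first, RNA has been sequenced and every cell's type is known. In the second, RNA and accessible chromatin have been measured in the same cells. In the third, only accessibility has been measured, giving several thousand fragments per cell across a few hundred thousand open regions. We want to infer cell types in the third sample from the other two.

Aggregate accessibility into gene activity scores before transferring labels through the paired cells. To see why, note that a diploid cell carries two copies of each site, and capture is inefficient. Approximate the count at site j as Poisson with mean λⱼ, far below one. Its relative noise is 1/√λⱼ. Summing m similar, independent sites gives 1/√(mλⱼ), so four sites halve the noise. Pooling sacrifices distal enhancers but can win when sampling noise dominates, whether or not shared features are required.

Accordingly, form Z by counting over gene bodies plus 2 kb upstream, treating the paired bridge and query identically. With normalized expression X and labels Y coded ±1, fit Y ≈ X_ref B by partial least squares. Rescale X_bridge B into continuous scores S. Because the same cells supply both measurements, we can likewise fit S ≈ Z_bridge C. Each query cell takes the label with the largest rescaled entry of Z_query C.

This explanation is plausible but unconfirmed, and enhancer-defined states may favour peaks. Compare both representations on held-out labelled paired cells, using the mean of the per-type error rates.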